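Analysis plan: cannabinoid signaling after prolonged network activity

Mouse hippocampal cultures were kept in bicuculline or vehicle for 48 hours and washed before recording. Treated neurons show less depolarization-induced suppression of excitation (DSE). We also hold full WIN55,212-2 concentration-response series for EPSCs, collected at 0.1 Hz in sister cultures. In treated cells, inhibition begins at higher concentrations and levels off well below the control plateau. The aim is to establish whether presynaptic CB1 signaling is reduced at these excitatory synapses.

Most analysts would start by fitting the WIN curves and reading a weaker response as weaker CB1 signaling. That is the right approach for these data.

WIN can mislead when its curve is unchanged and is used to declare the receptor healthy. Its high efficacy can conceal impairment, probably through spare receptors, and 2-AG and a partial agonist such as THC are then needed. Laboratories disagree about how general this is, so readers with an unchanged curve should test it themselves. Here the curve is displaced and its plateau is lower. The deficit is already visible, and extra agonists are unnecessary for detecting it.

The analysis will proceed as follows.

1. An analyst blind to treatment will exclude recordings with drifting baselines or unstable series resistance, using identical criteria for both groups.
2. Inhibition at each concentration will be computed from steady-state EPSCs as 100 × (1 − amplitude in WIN/baseline amplitude).
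3. Each cell's values will be fitted with a logistic function to estimate log EC50 and maximum.
4. Those estimates will be compared between groups, allowing for shared culture batches, and reported with confidence intervals. If treated responses are too small to fit, we will use two-way ANOVA over the shared concentrations, with concentration as a repeated measure.
5. DSE will be expressed as the percentage fall from the pre-depolarization EPSC and compared between the same groups.

If the analysis confirms a reduced maximum or increased EC50, we will conclude that CB1-mediated inhibition is impaired and could contribute to the smaller DSE. We will describe this as reduced function, because these recordings neither count receptors nor separate the receptor from its downstream effectors. The conclusion will apply to excitatory synapses only, and it will not exclude an accompanying change in endocannabinoid supply.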